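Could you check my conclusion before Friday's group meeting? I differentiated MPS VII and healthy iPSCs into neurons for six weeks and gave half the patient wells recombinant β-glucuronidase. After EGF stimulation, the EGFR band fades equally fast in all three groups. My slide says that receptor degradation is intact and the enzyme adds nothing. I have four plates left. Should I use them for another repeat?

That slide could be wrong on both counts. MPS VII neurons can dispose of EGFR normally while failing to degrade CAR, the coxsackievirus and adenovirus receptor, and enzyme can repair that failure. Another EGFR repeat would reveal neither.

Spend the plates on running CAR, which enters through lipid rafts, beside EGFR in all three groups. Give the CAR wells recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, then replace it with ligand-free medium at 37°C. Lyse at 0, 0.5 and 2 hours. Pilot this in healthy neurons first, adjusting dose and timing until the band clearly falls. Percent remaining is 100 × (CAR/actin at harvest) ÷ (CAR/actin at baseline).

If CAR lingers only in untreated patient neurons, your slide should describe a cargo-selective endolysosomal defect corrected by enzyme. You would need surface labeling to tell failed uptake from a later block. The pattern rests on little patient material, so your line may differ. For Friday, say only that EGFR degradation is preserved.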